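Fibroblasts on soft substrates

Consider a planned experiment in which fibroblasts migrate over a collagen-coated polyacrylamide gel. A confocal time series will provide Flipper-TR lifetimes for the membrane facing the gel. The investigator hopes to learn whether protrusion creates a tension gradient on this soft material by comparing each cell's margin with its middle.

On glass, that comparison can suggest a gradient falsely, because even retracting margins have elevated lifetimes across their outer 1–2 µm. Whether gels share this rim is unsettled, so first graph lifetime against depth from protruding and retracting margins. Look for a sustained fall, which on glass extends beyond 10 µm from the front. Where there is no rim, analyse right up to the boundary. Where both margins have one and only the protruding profile goes on falling, try fitting the decline from just inside the rim.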